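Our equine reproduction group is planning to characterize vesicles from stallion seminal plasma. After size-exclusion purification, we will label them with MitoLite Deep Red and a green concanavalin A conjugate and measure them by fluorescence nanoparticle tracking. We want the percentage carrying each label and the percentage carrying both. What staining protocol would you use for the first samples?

The number of MitoLite-positive vesicles a tracker sees can depend on when concanavalin A goes in. With vesicles from bovine follicular fluid or JAr cultures, simultaneous addition leaves few or none, whereas adding the lectin later preserves about two thirds or more of each dye's positives. That makes MitoLite first the place to start for seminal plasma, where the effect is unproven.

Titrate each dye alone, beginning near a 1:40 MitoLite dilution and a 480 nM lectin working solution. Put 1 µL of MitoLite into 10 µL of vesicles at roughly 1 × 10¹⁰ particles/mL. Try an hour at room temperature away from light, then add 1 µL of lectin with no wash. At two hours overall, top up to 1 mL with PBS and read scatter and both colors.

From one stallion's preparation, also make matched single stains, and run a vesicle-free blank containing both dyes. Compare fluorescent-to-scatter ratios channel by channel. If either drops beyond replicate variation, regard the overlap as an underestimate and try reducing the lectin. Then apply one fixed MitoLite-first schedule to every stallion.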